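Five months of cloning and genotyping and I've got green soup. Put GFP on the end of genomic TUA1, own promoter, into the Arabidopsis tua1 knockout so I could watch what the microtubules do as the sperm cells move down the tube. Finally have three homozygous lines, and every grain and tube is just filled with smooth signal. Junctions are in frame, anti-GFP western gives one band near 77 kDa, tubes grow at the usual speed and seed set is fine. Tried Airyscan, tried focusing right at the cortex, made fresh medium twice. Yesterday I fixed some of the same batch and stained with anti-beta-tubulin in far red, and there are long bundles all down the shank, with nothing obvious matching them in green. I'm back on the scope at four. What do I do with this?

It's probably the marker. In Arabidopsis pollen, TUA1 tends to stay diffuse whichever end you tag, perhaps because it incorporates poorly. Your stain shows the microtubules are there, and other alpha-tubulins can cover for TUA1, so normal growth doesn't prove it works. Less likely, some incorporates but is hidden by the soluble pool.

Use four o'clock to separate these:

- Extract unfixed tubes for two to five minutes in 50 mM PIPES pH 6.9, 5 mM EGTA, 2 mM magnesium sulphate, 0.1% Triton and 10 micromolar taxol, with your usual sucrose.
- If green bundles emerge as the haze drains, it's masking, so try your dimmest line.
- If everything washes out, fix and stain that sample. Surviving bundles without GFP mean the construct needs rebuilding.

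I'd start that rebuild now as LAT52::mEGFP-MBD. This MAP4 microtubule-binding domain decorates existing microtubules in both grains and tubes. N-terminally tagged TUB4 or TUB9 is an alternative for tubes only. Screen pollen directly from T1 plants. You need neither the knockout nor homozygotes to start imaging, so this won't cost another five months. Transforming a red sperm nuclear marker line would give you both labels at once.

Results with these markers vary between labs, and MBD can bundle microtubules, so pick moderately bright lines and check them against antibody-stained wild-type pollen. Confirm normal germination, tube growth and seed set too.

Meanwhile, request a line already shown to label pollen tube microtubules as your fallback, avoiding 35S, which barely expresses there.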